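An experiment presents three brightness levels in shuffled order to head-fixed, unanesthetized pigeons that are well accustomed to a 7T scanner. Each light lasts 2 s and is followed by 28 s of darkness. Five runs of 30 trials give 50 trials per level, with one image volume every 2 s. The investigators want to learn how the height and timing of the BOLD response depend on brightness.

Let r(t) be an alert bird's response at one brightness, and d(t) its response while dozing. If it is alert on a fraction p of trials, the expected average is

m(t) = p·r(t) + (1 − p)·d(t).

If d is small, sleeping through half the trials roughly halves the estimate, and further averaging cannot repair it. Keeping only alert trials instead multiplies the standard error by 1/√p. Habituated pigeons do doze, so the useful move is to raise p during acquisition.

1. Obtain ethical approval and withhold water overnight, returning it afterward. Offer about 0.2 ml for 1 s within every light, identically at all levels and with no response required.
2. Drinking could add a motion term. Make it negligible by anchoring an implanted pedestal and freeing the lower jaw. Verify that the bird drinks from a beak-tip receptacle filled and drained by separate pumps.
3. Track engagement as a piezoelectric jaw signal minus a nearby reference. Investigate pauses for sleep or satiety.
4. Acquire single-shot fast spin-echo images with an effective echo time near 42 ms. Place saturation bands over the eyes and mask them before realignment.
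5. Reward adds widespread activity, so use only the entopallium, located from run one. Detrend the remaining runs, compute 100·(S − B)/B, where S is the signal and B its value in the preceding 2 s, and average by level.
6. Fit each average with the light's boxcar convolved with h(t) = A[g(t; α1, β1) − c·g(t; α2, β2)], where g(t; α, β) = β^α·t^(α−1)·exp(−βt)/Γ(α). Begin at α1 = 7.7, β1 = 1.74, α2 = 11.5, β2 = 0.74 and c = 0.25, bounding the undershoot from pilot data.

Since water accompanies every light, each fitted curve contains both effects. Only light-only and water-only probes can distinguish them. Neither d nor the improvement in p is well established, so monitor the eyes to estimate p yourself.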